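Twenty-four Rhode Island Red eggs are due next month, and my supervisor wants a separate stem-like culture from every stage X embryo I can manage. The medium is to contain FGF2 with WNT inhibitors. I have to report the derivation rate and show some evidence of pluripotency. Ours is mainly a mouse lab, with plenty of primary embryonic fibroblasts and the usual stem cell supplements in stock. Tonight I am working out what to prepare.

Using our own fibroblasts would be convenient, but it is the choice most likely to sink this. Chicken blastoderm mostly differentiates on primary MEFs in this medium, whichever WNT inhibitors are present. I might end up with two or three cultures, when STO feeders should give me most of the two dozen. Why they differ isn't established. I'll order STO tomorrow.

My working order will be as follows.

1. I'll build up STO stocks in DMEM containing 10% fetal bovine serum, expose them to mitomycin C (10 µg/mL, two hours), wash, and freeze enough for seeding and every split.
2. I'll rehearse on extra eggs to check the batch and choose inhibitor concentrations. Support for this method comes from little beyond a single breed, and MEF preparations vary, so a few MEF wells will show whether the gap holds here.
3. A day before seeding, I'll thaw feeders into 24-well plates treated with 0.1% gelatin.
4. I'll break up each area pellucida with gentle pipetting, one embryo to a well, and add both IWR-1 and XAV-939 with 4 ng/mL FGF2.
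5. I'll renew the medium daily, then on day two or three use Accutase for five to seven minutes and pass the cells onto fresh STO in 12-well plates.

Our PD0325901 and CHIR-99021 stay in the freezer, since either lowers colony formation. If wells look poor, I'll question the feeders first. Pushing FGF2 to 10 ng/mL or above would just make the cells harder to passage.

For the rate, I'll divide embryos giving flat colonies with large nuclei and prominent nucleoli by all embryos seeded. For pluripotency, I'll use SSEA-1 staining, three-germ-layer differentiation in embryoid bodies, and POUV, SOX2 and NANOG levels, which will probably fall below those of fresh blastoderm.

My supervisor should hear now that the cultures will fade after several passages and that these assays cannot establish germline contribution. I'll freeze early vials and confirm that they recover.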